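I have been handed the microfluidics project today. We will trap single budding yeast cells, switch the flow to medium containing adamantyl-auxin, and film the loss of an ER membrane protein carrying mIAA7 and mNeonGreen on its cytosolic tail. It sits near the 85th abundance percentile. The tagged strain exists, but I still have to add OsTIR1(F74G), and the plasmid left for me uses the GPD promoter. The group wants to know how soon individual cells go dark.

Depletion stops improving once the receptor reaches a moderate level, and beyond that it can get worse. Filming cells does not change this. With GPD, I could start with dimmer cells and still finish with more protein, then mistake that residue for a stable ER pool.

I will therefore reclone the receptor under ADH1. After switching to 0.5 µM adamantyl-auxin, I can reasonably hope for about 90% loss in 30 minutes and over 95% in 60, so I need frequent early frames.

I also need untagged cells for background B, tagged cells without receptor for N, and an untreated chamber to check bleaching. From each trace F(t), the fraction remaining is (F(t) − B)/(F(0) − B). From strain averages, basal loss is 1 − (F(0) − B)/(N − B).

If traces level off above 10%, I will try the weaker RNR1 promoter alongside ADH1 before adding anything. The GPD penalty is known for only a few targets, so a parallel chamber would tell me its size for ours.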